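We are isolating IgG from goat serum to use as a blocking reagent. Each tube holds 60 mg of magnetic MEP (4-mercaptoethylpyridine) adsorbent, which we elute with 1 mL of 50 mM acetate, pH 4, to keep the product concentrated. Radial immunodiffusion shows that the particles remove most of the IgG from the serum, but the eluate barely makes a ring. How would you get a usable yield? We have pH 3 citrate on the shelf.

A batch eluate contains only the share of antibody that partitions into the liquid, and that share falls as the particles become more crowded. At your 60 mg/mL, volume and acetate strength are more promising adjustments than a more acidic citrate buffer.

After washing in 50 mM Tris-HCl, pH 8, disperse each pellet in 3 mL of 0.5 M acetate (0.08 M sodium acetate plus 0.42 M acetic acid, adjusted to pH 4). Mix for ten minutes and separate. At this 20 mg/mL, roughly three quarters may elute, whereas your present buffer would probably free under a fifth. Staying at 1 mL would leave about half bound even in the stronger buffer. Repeat the elution if you need more.

These expectations rest on rabbit antibody, and reports vary, so screen 0.05–1 M acetate with your goat material at the same loading and particle concentration. Use immunodiffusion to find eluted IgG divided by (feed minus unbound minus wash). Purity falls as acetate rises, so check albumin on a gel and use the mildest buffer that suffices.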